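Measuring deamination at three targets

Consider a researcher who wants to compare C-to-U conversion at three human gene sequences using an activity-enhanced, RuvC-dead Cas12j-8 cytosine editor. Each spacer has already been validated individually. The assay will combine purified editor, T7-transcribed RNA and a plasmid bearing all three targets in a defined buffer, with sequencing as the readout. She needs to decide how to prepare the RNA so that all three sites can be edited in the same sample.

The choice depends on where the editor meets its guides. In transfected HEK293T cells, arranging for each guide to be released can be wasted effort. There, a plain array of three repeats and spacers supports editing roughly as well as single guides do, despite the inactive RuvC site, so it is the sensible first construct. The evidence for this is limited, and how those guides become functional is unknown.

This assay, however, contains purified components in buffer. Cas12j depends on RuvC to process arrays under such conditions, and no cellular machinery is present. The conventional reasoning holds, and the researcher should supply ready-made individual guides. Inserting tRNAs would not release them, because the enzymes that excise tRNAs are also absent.

1. Prepare a separate T7 template for each guide, encoding one repeat and one validated spacer.

2. Transcribe each template, remove the DNA with DNase and purify the RNA. Confirm its size and integrity on a denaturing gel, and measure its concentration.

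3. Incubate each guide separately with editor, using the same RNA-to-protein ratio. Separate loading limits competition among guides for the protein.

4. Combine equal amounts of the three complexes and add the target plasmid. Alongside, run each complex alone at the concentration it has in the mixture, and include a control with editor but no guide. Replicate every condition.

5. Stop the reactions at matched times and purify the DNA. Amplify the targets with a polymerase that tolerates uracil, so that deaminated cytosines are read as thymines.

6. At each target cytosine, calculate the fraction of reads showing thymine and subtract the no-guide background. Divide the mixed-reaction value by the single-complex value. A ratio near one indicates that combining the complexes costs little activity at that site.

If the project later moves into cells, revisit the design by testing a bare array against a mixture of single-guide plasmids.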